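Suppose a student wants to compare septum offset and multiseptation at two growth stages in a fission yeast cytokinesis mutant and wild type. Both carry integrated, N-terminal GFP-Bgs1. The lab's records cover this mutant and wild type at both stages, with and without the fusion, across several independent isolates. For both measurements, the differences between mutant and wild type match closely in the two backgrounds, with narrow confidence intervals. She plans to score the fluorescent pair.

When can a shared tag mislead?

It misleads when it changes the mutant's defect. GFP-Bgs1 partly suppresses sliding and septation defects in pxl1Δ, whose severity must therefore come from strains with untagged Bgs1.

Does that apply to her mutant?

No. The records show that the fusion leaves both of her readouts unchanged at both stages.

How should she proceed?

She should compute offset as 100 × (L/2 − d)/L from cell length L and septum-to-nearest-tip distance d, count multiseptated cells separately, and use the fluorescent pair as planned.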